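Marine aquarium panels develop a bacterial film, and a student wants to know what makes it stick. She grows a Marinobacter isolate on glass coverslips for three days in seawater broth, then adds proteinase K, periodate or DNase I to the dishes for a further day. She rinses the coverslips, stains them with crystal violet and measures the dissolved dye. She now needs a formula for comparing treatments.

A hasty report would call any darker coverslip extra growth, confusing the amount of film with its capacity to stain.

Suppose a control retains biomass B and yields signal d per unit. Its blank-corrected absorbance is about Bd. Treatment multiplies biomass by f and dye binding by g, giving fgBd. Therefore,

R = corrected treated absorbance / corrected control absorbance ≈ fg.

Severing the scaffold reduces f. Protease or periodate may instead slacken the film without releasing it, raising g, so R can exceed one without any growth.

To find R, use complete buffer controls, matching any SDS, and subtract each condition's cell-free coverslip reading. Test both directions. Estimate f from the treated-to-control ratio of confocal biovolumes, then calculate g ≈ R/f. Stain spare coverslips at dosing to detect ongoing accumulation, and check reagent activity if R is near one.

Apply this to DNase too. It can lower staining in salty spent medium, and DNA may hold together even two-day lactic acid bacterial films. That limited evidence justifies testing this marine strain but cannot predict its response.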